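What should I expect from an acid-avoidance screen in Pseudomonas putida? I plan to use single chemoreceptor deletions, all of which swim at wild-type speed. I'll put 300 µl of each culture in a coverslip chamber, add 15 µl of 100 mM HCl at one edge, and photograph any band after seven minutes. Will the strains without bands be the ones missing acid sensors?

Best answer: Poor motility is the usual worry, but your matched swimming speeds take care of that.

I'd look harder at taking away one component and recording only the finished result. If something else can deliver that result, the missing component gets too little credit. Protein chemists meet this when bacteria meant to insert phosphoserine put in an ordinary amino acid instead: the yield looks healthy although the intended route has largely failed.

Your band is like that yield. If receptors overlap, expect mutants missing real sensors to band normally.

Separately, your acid mixes to 4.8 mM and may shift the entire chamber's pH. In Helicobacter pylori, a mutant can fail to band yet flee a local gradient perfectly well, probably because of that shift. Neither complementation nor buffering away the response detects the mistake. For your species, both problems are suspicions that need checking.

Titrate fresh and spent medium to see what your dose does. Then assign receptors with a microinjection needle supplying 25–100 mM HCl at roughly 0.4 picolitres per minute, which leaves bulk pH alone. Keep the flow too gentle to push cells. Film the first 10–30 seconds, with wild type and a motile, nonchemotactic control, and compare combined deletions with singles. Overlapping sensors should show up as escape that survives each deletion but disappears with the combination.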